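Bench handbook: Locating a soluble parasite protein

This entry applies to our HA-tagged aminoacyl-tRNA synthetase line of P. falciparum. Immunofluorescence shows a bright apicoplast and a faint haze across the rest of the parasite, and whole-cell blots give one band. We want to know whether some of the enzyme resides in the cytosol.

1. Use synchronized 30–34 h trophozoites in normal-sodium medium, because rings and low-sodium-adapted parasites resist extraction.
2. Give 0, 100 nM and 1 µM KAE609 for 2 h to make the plasma membrane saponin-sensitive.
3. Add 0.05% saponin, validated for drug-dependent aldolase release, and blot washed pellets. Persistent aldolase calls for checking stage and saponin first.
4. **Judge loss at 1 µM, normalized to EXP2.** Lower doses can clear aldolase yet strand other cytosolic enzymes, making them look organellar.
5. Confirm that leaderless synthetase escapes completely, since the dosing evidence covers only one enzyme.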